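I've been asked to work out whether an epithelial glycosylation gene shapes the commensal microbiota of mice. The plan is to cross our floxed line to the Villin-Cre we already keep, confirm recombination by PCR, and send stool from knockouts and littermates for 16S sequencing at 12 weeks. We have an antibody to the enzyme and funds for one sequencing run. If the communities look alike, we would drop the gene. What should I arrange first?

Before a null result can retire this gene, I need evidence of complete deletion, and PCR only shows that some cells recombined. In mouse gut epithelium, removing Lsd1 completely with Villin-Cre JAX 021504 causes poor weight gain and usually diarrhea, while knockouts with undeleted patches can look healthy.

Why would that be? Spared crypts probably compensate by supplying normal epithelium, though genetic background or housing could also account for the contrast. My decision doesn't depend on the answer, since a partly deleted gut can't tell me what complete loss does. That also holds for my gene and its microbiota, where masking isn't established.

I'll identify our driver by stock number or allele, then stain small intestine and colon beside Cre-negative littermates, looking for crypts that retain the enzyme. With results differing between labs, I'll raise small cohorts from our driver and a fully deleting one together, each with littermate controls, and compare weight and stool from 2 to 12 weeks. Those records will also reveal any diarrhea that could confound the sequencing. Our one run goes to mice from the driver that deletes completely, and to their littermates.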